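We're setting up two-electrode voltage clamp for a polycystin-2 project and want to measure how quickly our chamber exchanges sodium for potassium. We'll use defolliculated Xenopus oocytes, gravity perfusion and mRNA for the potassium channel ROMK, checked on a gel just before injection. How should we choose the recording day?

Degraded RNA is the usual fear, but your gel covers that. Choosing a day also sets a deadline, and anything slower than the deadline looks broken. In phage selection, for instance, rare sugar-binding clones can enrich so gradually that the customary few rounds miss them.

That error needs a slow responder. Wild-type polycystin-2 is one: 90 ng of mRNA gives nothing detectable at days 3–5, yet measurable current at day 7. Its active mutant F604P is no shortcut, since polycystin-1 can push their currents in opposite directions.

Your test oocytes, however, express ROMK, which routinely gives large currents within a couple of days. With no laggard to wait for, inject a few nanograms, record on day 2 or 3, and time the current change as you switch solutions.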